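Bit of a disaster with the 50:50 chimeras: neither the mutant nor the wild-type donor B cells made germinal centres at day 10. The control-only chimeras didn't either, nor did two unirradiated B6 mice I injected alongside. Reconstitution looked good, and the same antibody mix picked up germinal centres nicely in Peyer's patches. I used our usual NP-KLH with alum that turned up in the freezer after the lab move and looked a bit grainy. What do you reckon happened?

I reckon the alum was ruined by freezing. Freezing irreversibly aggregates the gel and reduces its adjuvant activity, which fits the graininess. Failure in unirradiated B6 mice points to the immunisation, and the Peyer's patches show that your staining works.

1. Replace the alum first. Use fresh Alhydrogel, stored as labelled and never frozen. Mix the 2% suspension 1:1 with antigen for 30 minutes, and give 50 to 100 µg NP-KLH in 200 µl intraperitoneally, resuspending before each injection. For a quick check, shake old and new alum side by side, as freeze-damaged material settles faster.

2. The NP-KLH could also have suffered in the move. Check for precipitate and confirm its concentration. Testing old and new antigen with fresh alum in two or three B6 mice each will settle this.

3. If both groups fail, check dose, route and tissue. Look in spleen after intraperitoneal injection, or draining nodes after subcutaneous injection. Sheep red blood cells make a good positive control that needs no adjuvant.

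Hold any remaining chimeras until the pilot works. Meanwhile, if your Peyer's patch stains came from the chimeras and included congenic markers, compare donor ratios in germinal centre and naive B cells for an early look at competitive fitness.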